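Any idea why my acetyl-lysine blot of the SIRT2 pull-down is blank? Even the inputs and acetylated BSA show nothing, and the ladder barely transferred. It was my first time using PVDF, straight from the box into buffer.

The PVDF almost certainly never wetted. It is hydrophobic and needs activating in alcohol before it will bind protein from transfer buffer. That explains the poor ladder and blank acetylated BSA, so this blot says nothing about your pull-down yet.

Soak a new piece in 100% methanol for 15 to 30 seconds, until evenly translucent, rinse it in water, and equilibrate it in transfer buffer for five minutes. Keep it wet while assembling the sandwich, with the membrane on the positive side of the gel. If white patches appear, return it to methanol. Your usual transfer settings should work, or use 100 V for an hour in a cold tank. Nitrocellulose is a fine alternative and goes straight into buffer.

You will need to rerun the samples. If the eluate is scarce, try just input and acetylated BSA first, and check the transfer with Ponceau S before blocking. Then block in 3 to 5% BSA in TBST and incubate with the primary overnight at 4 °C.

Should Ponceau look good but the acetylated BSA stay blank, dot some onto a membrane to test the antibodies and detection reagent. If only the pull-down lane is blank, make sure no NAD+ was added during binding, since it lets SIRT2 remove the marks you want to detect.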